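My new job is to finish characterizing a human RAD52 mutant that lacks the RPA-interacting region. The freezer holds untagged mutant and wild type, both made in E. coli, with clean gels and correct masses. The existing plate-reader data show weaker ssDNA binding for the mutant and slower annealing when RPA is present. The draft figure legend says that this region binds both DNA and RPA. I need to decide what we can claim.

The legend assumes that both tubes contain the same kind of assembly. Yet this deletion can raise the share of closed rings at the expense of open ones, with no sign on a gel, mass spectrum or CD scan. Closed rings can have roughly a tenth of the affinity and gain nothing from RPA, which could account for both observations. That gap is approximate, and labs disagree on whether open rings appear at all, so our material has to settle it.

First I'll run both proteins through high-resolution cation exchange, using 25 mM HEPES pH 7.0, reductant and a 0.2–0.6 M NaCl gradient. The earlier peak should be open, but the deletion could move it, so I'll get electron microscopy class averages for each peak. An average mass would be ambiguous.

Provided both forms are there, I'll fit the absorbance with two Gaussians. Their heights A and widths σ give the open fraction, f = A₁σ₁/(A₁σ₁ + A₂σ₂). That is a phenotype in itself, though possibly one peculiar to overexpressed protein.

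For the preparative run, I'll stop the gradient at the first peak, near 0.28 M for wild type, and continue after five column volumes. Each pool gets its own gel filtration, plus another exchanger run after storage to check stability.

Then I'll compare binding by the open pools at equal ring concentrations, dividing subunit concentration by ten, or by eleven for any closed pools. Rings can dissociate on dilution, so those figures are nominal.

For annealing, I need magnesium and roughly 70-nucleotide strands, as 40-mers won't show stimulation. I'll use 0.3 nM strands with and without 0.3 nM RPA. Too much RAD52 inhibits, so the titration starts below one ring per strand.

Any defect that separation removes, I'll attribute provisionally to ring opening. This region may also have a second role, since RPA can inhibit even open rings that lack it. Whatever defect remains will need a direct binding experiment before the legend names a contact.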